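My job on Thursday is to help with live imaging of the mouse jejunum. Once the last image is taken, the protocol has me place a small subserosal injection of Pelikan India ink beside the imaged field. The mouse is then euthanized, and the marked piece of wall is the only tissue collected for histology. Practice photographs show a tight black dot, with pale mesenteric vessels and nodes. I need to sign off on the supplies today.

Do those pale nodes matter? They would if I were trying to find where this segment sends its lymph. In the mouse gut subserosa, India ink and graphite make a deposit without visible drainage, so even a correct injection gives a false negative. I would then want 10 µl of Chinese calligraphy ink, which keeps to the site and shows the node in seconds. The usual 2% blue dyes would run too far to give a clean answer.

But all we collect is the piece of wall. The ink is there so that I can find the imaged field again, and nothing depends on its entering a lymphatic. A dot that stays where I put it is just what I need, and the practice photographs show that our bottle provides one.

I will approve the India ink as written. On the day, I will keep the needle flat and bevel up, raise a small pocket beside the field, and note which side I marked before cutting out the tissue.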